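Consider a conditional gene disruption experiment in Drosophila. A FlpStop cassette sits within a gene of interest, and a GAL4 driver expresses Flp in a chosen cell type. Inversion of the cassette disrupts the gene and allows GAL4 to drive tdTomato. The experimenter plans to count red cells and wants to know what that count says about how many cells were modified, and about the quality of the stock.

Reading the red fraction as the inverted fraction would turn an empty image into a claim that nothing flipped and the stock is faulty. Neither follows.

To appear red, a cell must invert its cassette and then make detectable tdTomato. Let i be the fraction of target cells that invert, and e the fraction of those that show the reporter. Provided that a no-Flp control is dark, the red fraction is

r = i × e.

Since e cannot exceed one, i is at least r. A high r therefore demonstrates widespread inversion, but r = 0 is compatible with any value of i.

Nor can r be carried from one locus to another. In adult Mi1 neurons, ChAT and Rdl alleles label most cells, while Gad1 and VGlut alleles label none, despite labelling many neurons under a pan-neuronal driver. This is established for one insertion in each of those two genes and one Mi1 driver. Silencing of the host gene might lower e, or Flp might fail locally and lower i, but neither explanation has been tested.

The steps follow from this.

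1. Measure r for every new pairing. Combine the allele, driver, UAS-Flp and an independent UAS-GFP, and divide the number of red-and-green cells by all green cells in several brains. If most are red, analyse those cells.
2. If few are red, change the driver. Cross the allele to nSyb-GAL4 with UAS-Flp and stain adults 5–7 days after eclosion. This check has not been ranked against alternatives, but red neurons show that inversion and expression are both possible. Darkness is inconclusive and calls for PCR of the cassette before disposal.
3. Also change the allele, using one known to label your cells. If it fails, troubleshoot the driver, Flp or staining.

If both controls label, the problem belongs to the pairing, with i and e still unresolved. Keep the stock, and measure inversion or gene loss directly before interpreting a phenotype.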